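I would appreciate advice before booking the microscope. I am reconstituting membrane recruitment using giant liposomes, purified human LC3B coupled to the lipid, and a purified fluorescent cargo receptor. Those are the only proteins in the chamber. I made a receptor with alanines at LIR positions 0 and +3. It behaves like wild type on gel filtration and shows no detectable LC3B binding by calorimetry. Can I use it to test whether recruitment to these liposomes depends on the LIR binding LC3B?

Most people would simply image wild type beside the double-alanine mutant, and that is the right experiment here.

Such a mutant can mislead in human cells, where it may lose LC3B but continue working through other ATG8 paralogs. That setting calls for an additional deletion of the core and its C-terminal flank, with both mutants tested against all six. Your chamber contains LC3B alone, and you have measured the loss of that interaction. No other paralog is present to compensate, so you need no further constructs.

Add the two receptors at equal concentrations to separate samples from one liposome batch. Include liposomes without LC3B to measure direct lipid binding. Keep incubation times and imaging settings identical, subtract local background from the rim fluorescence, and correct for any difference in labeling. Repeat with independent liposome preparations.

If wild type accumulates while the mutant stays near the level seen without LC3B, conclude that recruitment in this system requires the LIR-LC3B interaction.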